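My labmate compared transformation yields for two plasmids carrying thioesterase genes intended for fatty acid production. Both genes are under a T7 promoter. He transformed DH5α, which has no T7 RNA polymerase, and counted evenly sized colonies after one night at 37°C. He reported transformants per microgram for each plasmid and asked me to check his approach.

Divide each colony count by the micrograms of DNA represented on that plate, allowing for dilution and the portion spread. Provided he did that, his figures stand.

Counts need following over several days when cells have been stressed by making a product, because strains can then recover at different speeds. His host lacks the polymerase that drives these genes, so the cells were not overproducing fatty acids and had no such stress to recover from. The ordinary overnight reading is appropriate, and he can report both efficiencies.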